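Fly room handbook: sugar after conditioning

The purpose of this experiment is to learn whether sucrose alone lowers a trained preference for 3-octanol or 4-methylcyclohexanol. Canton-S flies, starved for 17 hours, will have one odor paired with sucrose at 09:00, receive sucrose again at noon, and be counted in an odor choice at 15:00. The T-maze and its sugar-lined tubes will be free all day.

1. At noon, tip flies into 1% agar vials lined with dried-sucrose paper for five minutes. Sucrose there weakens learned approach in hungry Canton-S, whereas sucrose in maze tubes does not, for reasons still unsettled.
2. Add no odor, because a novel one blocks the loss.
3. Run plain-paper vials simultaneously, so that handling matches.
4. Return all groups to sugar-free agar to end the exposure.
5. At 15:00, score (rewarded-odor choices − other choices)/total, averaging oppositely trained groups to offset odor bias. Compare sucrose with plain paper.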